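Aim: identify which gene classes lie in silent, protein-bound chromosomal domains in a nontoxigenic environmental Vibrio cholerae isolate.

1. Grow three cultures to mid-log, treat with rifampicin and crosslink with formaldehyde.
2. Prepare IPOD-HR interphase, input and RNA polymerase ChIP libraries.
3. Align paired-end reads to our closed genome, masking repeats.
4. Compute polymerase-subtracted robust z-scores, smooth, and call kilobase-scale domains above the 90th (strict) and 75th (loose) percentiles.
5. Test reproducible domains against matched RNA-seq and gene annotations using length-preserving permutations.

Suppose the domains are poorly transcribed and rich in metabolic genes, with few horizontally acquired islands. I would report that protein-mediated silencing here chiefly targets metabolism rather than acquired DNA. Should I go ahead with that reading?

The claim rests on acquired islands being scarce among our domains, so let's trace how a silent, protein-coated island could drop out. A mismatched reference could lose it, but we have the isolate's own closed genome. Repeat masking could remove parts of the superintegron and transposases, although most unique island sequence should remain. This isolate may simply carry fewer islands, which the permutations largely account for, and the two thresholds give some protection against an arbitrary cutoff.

But must a protein-coated island score high at all? IPOD-HR measures recovery at a phenol-chloroform interphase, which depends on how each complex partitions. In V. cholerae, H-NS coats AT-rich acquired DNA, and if those dense complexes partition elsewhere, silenced islands would be depleted relative to input. Both our thresholds select the upper tail, so every replicate would miss them and leave a plausible list of quiet metabolic genes.

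I would withhold the reading and also call sustained negative domains, reversing the scores' sign and recomputing the same percentiles. We should require depletion before polymerase subtraction, since subtraction can create troughs at active genes. Then we compare each class separately with islands, AT content and expression. Silent islands in those troughs would be candidate H-NS domains, pending binding evidence, and would undercut the claim that silencing chiefly targets metabolism.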